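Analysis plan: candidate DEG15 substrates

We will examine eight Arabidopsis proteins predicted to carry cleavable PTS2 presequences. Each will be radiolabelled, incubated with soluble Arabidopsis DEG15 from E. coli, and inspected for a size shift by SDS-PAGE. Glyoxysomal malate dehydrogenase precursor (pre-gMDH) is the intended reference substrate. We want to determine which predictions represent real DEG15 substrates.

Enzyme batches will be qualified before any candidate is scored. Pre-gMDH cannot do this alone, since accurate cleavage has been reported both for an unrelated protease and for recombinant DEG15 that left other known substrates intact. Relying on it could lead us to accept nonspecific cuts and reject real substrates.

Qualification will require mature-sized products from pre-gMDH, thiolase and citrate synthase precursors, with none in buffer-only or inactive-enzyme reactions.

A batch cutting only pre-gMDH will be compared with non-denatured wild-type and deg15 cotyledon extracts. Where wild type alone processes the remaining precursors, we will class the batch as deficient or lacking a plant factor. Where wild type fails on a precursor, or the knockout cuts it as well as wild type does, we will make no judgement, because that precursor lacks a valid positive control. Neither outcome will count against any candidate.

Candidates will be scored in vitro only with a qualified batch. If none qualifies, we will compare their processing in wild-type, knockout and complemented plants, using gMDH and thiolase in dark-grown cotyledons as references.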